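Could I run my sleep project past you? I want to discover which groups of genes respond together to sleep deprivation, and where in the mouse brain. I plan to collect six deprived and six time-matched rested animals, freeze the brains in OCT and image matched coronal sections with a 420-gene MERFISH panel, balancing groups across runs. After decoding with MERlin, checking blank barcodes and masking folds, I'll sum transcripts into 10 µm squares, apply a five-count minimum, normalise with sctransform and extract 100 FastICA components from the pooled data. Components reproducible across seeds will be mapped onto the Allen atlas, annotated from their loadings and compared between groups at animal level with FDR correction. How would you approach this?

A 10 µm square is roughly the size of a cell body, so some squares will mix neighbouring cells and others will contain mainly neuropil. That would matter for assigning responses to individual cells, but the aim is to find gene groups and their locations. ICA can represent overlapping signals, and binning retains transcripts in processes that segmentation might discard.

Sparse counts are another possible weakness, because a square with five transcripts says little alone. Having very many squares makes the loadings precise, but what will they describe? ICA favours directions with strongly non-Gaussian values. When small cell fragments are sampled over only 420 genes, co-regulated genes often fail to appear in the same square, while each gene alone gives a spiky pattern of zeros and occasional counts. Individual genes may then be the best independent sources available, and sctransform cannot restore co-occurrence that was never sampled.

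The risk is that many of the 100 components contain only one or a few genes, defeating the aim of finding groups. Seed reproducibility would not protect against this, since one abundant gene can give a very stable component. High kurtosis would reward the same spikiness. Pooling over a larger area addresses the cause, and the extra mixing of cells is tolerable for the same reason that the squares need not be pure.

The plan should therefore move to squares of about 40 µm, with sixteen times the area, and confirm that choice over widths from 10 to 90 µm, because the limit depends on panel and tissue. Count each component's contributors as genes with absolute loading z-scores of at least 3. Use a width comfortably above the rise in components with three or fewer contributors that still resolves the anatomy, then run the animal-level comparison.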